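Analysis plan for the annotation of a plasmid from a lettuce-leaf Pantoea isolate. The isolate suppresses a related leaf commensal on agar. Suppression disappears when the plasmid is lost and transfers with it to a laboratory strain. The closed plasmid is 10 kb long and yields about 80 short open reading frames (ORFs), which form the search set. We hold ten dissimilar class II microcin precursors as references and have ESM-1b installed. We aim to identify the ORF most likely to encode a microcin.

Rank the plasmid ORFs by the usual cosine similarity and review the whole list. Cosine becomes a concern when a short, divergent peptide must compete with tens of thousands of genomic ORFs, where it can miss the shortlist for every query. Such searches call for Manhattan or Euclidean distance on unnormalized vectors. With about 80 candidates, that crowd of competitors is absent, and no cutoff needs to exclude anything.

The work will proceed as follows.

1. Confirm that the search set includes every ORF of 30–150 residues in all six frames, including any that span the start of the circular sequence. Gene callers can omit real microcins.
2. Embed the ORFs and the ten complete precursors with ESM-1b, and take the mean over residues.
3. Calculate s = (q · x)/(‖q‖‖x‖) for each reference q and ORF x, and list the highest scores first.
4. Add each reference to the plasmid set in turn, and check that the other references place it in the top five. Evidence on metrics is thin and varies between laboratories, so this check is required. Passing it validates the procedure only for a set of this size.
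5. Plot all scores for each reference. Begin the review with ORFs that occupy the first two places repeatedly and stand apart from the rest.
6. Examine the sequences for a double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 relative to cleavage, and about 12–26% glycine. Map any peptidase-containing ABC exporter and membrane fusion protein by a separate homology search.

The report will present the best-supported ORF as a prediction awaiting experimental confirmation. A result of "not detected" will require a successful control and will apply to the plasmid alone. If an exporter is found without a candidate, we will reexamine the ORFs beside it.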